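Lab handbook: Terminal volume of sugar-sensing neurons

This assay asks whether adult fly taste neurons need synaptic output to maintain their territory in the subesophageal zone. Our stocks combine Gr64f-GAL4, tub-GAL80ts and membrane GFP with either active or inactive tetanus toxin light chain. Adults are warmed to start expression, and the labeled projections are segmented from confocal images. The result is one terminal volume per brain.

1. Raise the crosses at 17°C and hold adults there for about eight days. The toxin can damage sensory axons, and young adults are most at risk.
2. Warm to only 27.5°C for about four days, then dissect. Temperature sets the toxin dose, and a week or more at 30°C could leave you measuring injured terminals.
3. Treat the inactive-toxin stock identically to control for age and heat. It cannot distinguish injury from silencing, because both require active toxin.
4. Before segmenting, inspect coded images for beaded, broken or absent axons, which would make volumes misleading. If you find them, start older, go cooler or stop sooner.
5. Test sugar responses in downstream neurons, because a low dose may spare some transmission. Use the gentlest schedule that blocks them.
6. Compare raw volumes, since normalizing within each genotype would erase the difference of interest.

These settings are borrowed from one olfactory neuron class, where they lessen damage without being known to abolish it. Pilot several ages, temperatures and durations in taste neurons first.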